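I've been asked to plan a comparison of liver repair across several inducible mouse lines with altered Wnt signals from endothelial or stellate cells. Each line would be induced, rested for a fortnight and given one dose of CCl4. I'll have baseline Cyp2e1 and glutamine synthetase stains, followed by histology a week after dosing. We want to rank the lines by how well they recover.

A ranking at one week only makes sense if I know what each line had to recover from, and on this schedule that will vary. Endothelial Wls loss prevents detectable injury, even with some Cyp2e1 left. Stellate Rspo3 loss reduces mainly midzonal necrosis while preserving glutamine synthetase. Endothelial Rspo3 loss affects glutamine synthetase but leaves injury unchanged. I therefore can't turn baseline stains into estimates of damage, and my apparent best healer could be a line that was never detectably hurt.

I need direct measurements in every genotype. About three mice each will do for a pilot, alongside controls and vehicle-treated mutants, with ALT/AST on days 1 and 2 and necrosis scored on day 2.

Lines that match their controls can keep their schedule. For endothelial Wls, I'll give CCl4 first and induce afterwards from the outset. For any other line with reduced injury, I'll try that reversal and measure again. I'll report lines that still differ separately, and rank repair only among those with comparable starting damage.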